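When male Fabry mice receive infused α-galactosidase A, non-hydroxylated globotriaosylceramide (Gb3) in the kidney falls, while Gb3 with one or two extra hydroxyls stays essentially unchanged. The evidence is limited, but the pattern holds across chain lengths and unsaturation. Expect about half of total kidney Gb3 to remain after eight weeks of fortnightly dosing, at either 0.3 or 1 mg/kg.

Comparing enzyme preparations on total kidney Gb3 alone hides this selectivity. The residual total barely differs over a roughly tenfold range of kidney enzyme activity, or between preparations that clear heart Gb3 unequally at 0.3 mg/kg. Equal kidney totals therefore do not show that treatments are equivalent.

An unchanged pool also pulls treatment ratios toward one. If half the Gb3 were fixed, and two treatments left 10% and 20% of the rest, totals would read 55% and 60%. That is arithmetic; whether splitting the classes separates real preparations better is not established.

**Why it persists**

The cause is unknown. Hydroxylated Gb3 may be a poor substrate, or may sit where the enzyme does not reach. Healthy kidney also contains Gb3, so the remainder is not necessarily all disease storage. A high residual total alone does not prove poor delivery.

**What to do**

1. Measure Gb3 with zero, one and two extra hydroxyls. Ordinary d18:1/16:0 Gb3 counts as non-hydroxylated, and each extra hydroxyl adds 15.9949 Da. High-resolution positive-ion scans of protonated ions over m/z 750–1600, with 2 ppm tolerance, are a workable method.
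2. Quantify against an internal standard, normalize to protein, and sum each class for every mouse.
3. Report each class and the total as a percentage of saline-treated Fabry controls, and find each class's share of the residual. Include wild-type kidney to show the normal baseline.
4. Regroup species by chain length and unsaturation to check that persistence tracks hydroxylation.

**Where it applies**

Heart and liver in these mice lack detectable hydroxylated Gb3 and clear almost completely at 1 mg/kg, so they need no class split. The pattern is not established for higher doses or longer treatment, for females, or for human kidney. Check the classes in those settings too.

**The decision**

If the hydroxylated classes are minor or fall in parallel with the rest, the total is adequate. If much non-hydroxylated Gb3 remains, examine dose and delivery. If the hydroxylated classes are substantial and unchanged, report them separately, and first try comparing treatments on the non-hydroxylated sum, alongside the total.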